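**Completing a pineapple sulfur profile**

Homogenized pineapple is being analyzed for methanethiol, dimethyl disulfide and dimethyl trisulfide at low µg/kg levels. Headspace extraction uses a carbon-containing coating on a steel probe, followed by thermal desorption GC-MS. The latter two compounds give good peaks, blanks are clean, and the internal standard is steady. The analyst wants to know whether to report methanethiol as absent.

**Possible cause:** Steel-cored probes can miss methanethiol despite carbon coatings, and may boost polysulfide peaks, perhaps through oxidation.

**Remedy:** Withhold the report. Mount a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of homogenate in a sealed 20 mL vial. After 150 unstirred minutes at 40 °C, desorb both in the same tube. Requantify all three compounds against pineapple-based standards.

**Check:** This fix has not worked uniformly across laboratories. Fortify pineapple with just methanethiol at roughly 10 µg/kg, and confirm that its peak appears while the polysulfides stay level.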